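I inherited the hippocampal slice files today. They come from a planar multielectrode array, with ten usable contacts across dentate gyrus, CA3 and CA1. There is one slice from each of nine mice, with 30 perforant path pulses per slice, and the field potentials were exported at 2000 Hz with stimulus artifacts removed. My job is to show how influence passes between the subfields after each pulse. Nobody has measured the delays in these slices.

These are repeated evoked responses with changing coupling, so a General Linear Kalman Filter suits them. My first impulse is to fit all 30 sweeps at once. But at this rate I need many lags, and a joint filter with everyday constants adapts fast enough to fill them with noise. I could get an excellent fit and still lose the driver. Recording from a dish changes none of that, so I will fit sweep by sweep and average the networks. Thirty should suffice, since the benefit tends to flatten at around twenty.

First I need an order. Allowing 8 ms for the slowest direct interaction gives 0.008 × 2000 = 16 lags. If the information criteria conflict, I will lean a little higher.

Next come the two adaptation constants, one for updating noise covariance and one for coefficient drift. I will start both at 0.03.

Each sweep then gives me lag matrices A_r(t), from which I build A(f,t) = I − Σ_r A_r(t)exp(−2πifr/2000). Squared partial directed coherence from contact j to contact k is |A_kj|²/Σ_m|A_km|². That is what I average, over sweeps and a band chosen beforehand.

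How will I know it is right? Dentate gyrus should lead early on. At its contact's peak, I will take summed outflow, subtract the runner-up's, and bootstrap the difference across mice. I want the whole 95% interval above zero. Separately, I will compare peak time with the evoked potential, remembering that my estimates will lag, and compare CA3 targets with other contacts equally far away.

If exact timing later matters, I must establish the delays first. Then I could antialias, downsample to 500 Hz and fit jointly with four lags and constants of 0.02–0.05, at some risk to brief interactions. Keeping the full rate with constants near 0.001 is less tested and surrenders the speed.

Support for these numbers is thin and does not come from slices, so I will also try orders 14 and 18 and constants 0.02 and 0.05.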